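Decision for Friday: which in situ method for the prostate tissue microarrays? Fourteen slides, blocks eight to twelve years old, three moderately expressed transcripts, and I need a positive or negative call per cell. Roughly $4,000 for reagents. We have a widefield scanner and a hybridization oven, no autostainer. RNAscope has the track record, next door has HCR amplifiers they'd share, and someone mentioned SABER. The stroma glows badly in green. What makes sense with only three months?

I'd use manual RNAscope Multiplex Fluorescent v2, provided a quote fits your budget. Old blocks have fragmented RNA, and its bright tyramide signal gives you the best chance of calling cells on a widefield scanner within three months. No autostainer is needed, though your oven must hold a humidified tray at 40°C.

Cost is the catch. Before Friday, price the kit, three probes, control probes, pretreatment reagents and dyes for about 20 slides, allowing for the extra volume large arrays need. It could reach or exceed $4,000, so ask about borrowing dyes and controls from a core.

Leave green empty and use dyes around 570, 620 and 690 nm if your scanner separates them. Check the filters now, since Cy3, Cy5 and Cy7 channels may be the cleaner combination. Put the weakest transcript in far red. If you must use green, give it the strongest.

Spend the first two weeks piloting spare sections spanning the block ages, with positive controls including PPIB and the dapB negative. Start with 15 minutes of retrieval and 30 minutes of Protease Plus. Look for at least four PPIB dots per epithelial cell and under one dapB dot per ten cells. Then stain in two or three balanced batches by week six, leaving the rest for QuPath analysis. Set thresholds from the negative control, and exclude cores with poor PPIB so degraded RNA isn't scored as negative. That ideally takes an adjacent control section per array, so include those extra slides in the quote. Use freshly cut sections if possible.

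If the price is too high, choose HCR with the borrowed amplifiers, matching initiators and 30 or more probe pairs per target where length allows. It is much cheaper but usually dimmer, so commit only after it works on your oldest tissue. Overnight amplification with the standard 60 nM of each hairpin can add nonspecific dots in paraffin sections, inflating positive calls. Less hairpin may help, so pilot 6, 20 and 60 nM overnight with no-probe controls, and keep the lowest that preserves detection in known positive cells. I'd skip SABER because setup would eat your schedule. If autofluorescence defeats both, chromogenic RNAscope on serial sections is the fallback, at the cost of three-gene coexpression per cell.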